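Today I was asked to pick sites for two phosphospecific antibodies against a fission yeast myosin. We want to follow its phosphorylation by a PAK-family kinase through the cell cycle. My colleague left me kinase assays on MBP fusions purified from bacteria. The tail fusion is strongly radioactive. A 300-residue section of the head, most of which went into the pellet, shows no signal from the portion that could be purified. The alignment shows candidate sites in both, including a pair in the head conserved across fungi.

Most people would order both antibodies against the tail. That would let behavior in bacteria decide what we can ever see in yeast. The head fragment may be misfolded, even in the portion that stayed dissolved, and a smaller piece could label well. Evidence on how common this is remains thin, but two more constructs will let me check.

I'll center a piece of roughly 190 residues on the conserved pair and nest one of about 120 inside it. That means cutting through the head, so I'll choose loops and leave room around both sites. After recording solubility, I'll assay them with active kinase, using dead kinase, MBP alone and no substrate as controls, and calculate net signal per mole.

Repeatable, kinase-dependent labeling of either piece makes the head a candidate, however much brighter the tail is. Blanks mean trying new boundaries until short, soluble versions have failed too.

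Before paying for antibodies, I'll identify the residue with alanine mutants and seek its phosphate in myosin from yeast, since my cuts could expose something normally buried.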